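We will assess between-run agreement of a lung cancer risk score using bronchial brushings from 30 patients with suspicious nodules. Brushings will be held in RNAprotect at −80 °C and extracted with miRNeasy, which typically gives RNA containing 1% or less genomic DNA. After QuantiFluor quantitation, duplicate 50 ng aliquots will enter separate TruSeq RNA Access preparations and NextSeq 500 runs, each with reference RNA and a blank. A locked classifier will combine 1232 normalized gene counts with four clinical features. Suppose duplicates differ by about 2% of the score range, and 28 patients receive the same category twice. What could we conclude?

The result depends on what each step passes into the libraries. RNAprotect and freezing preserve nucleic acids, while miRNeasy washes away the preservative and extraction reagents. Residual phenol or guanidine could inhibit enzymes, but substantial inhibition would show as poor library yield. QuantiFluor dye touches only the measured portion, and modest tube losses mainly alter input, which normalization largely absorbs.

Genomic DNA deserves a closer look, because the dye can respond to it and exon capture probes cannot distinguish it from cDNA. At 1% or less, however, each aliquot contains at most about 0.5 ng. Although coding RNA is only a few percent of total RNA, coding sequence is similarly only 1–2% of the genome, so DNA remains roughly a percent or less of the capturable material. Long genomic DNA also converts poorly in this RNA preparation. Considerably heavier contamination would be needed to move a 1232-gene score appreciably, and both duplicates would share it anyway.

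The four clinical features are identical between duplicates and contribute to score stability. That is legitimate when assessing the complete classifier, although it prevents attributing the same precision to individual genes.

The results therefore support good between-run agreement from library preparation through scoring, with differences of about 2% of the range and 93% category concordance (95% interval roughly 78–99%). The two discordant patients most likely lie near a threshold. This conclusion applies to aliquots of one extract and does not establish reproducibility of brushing or extraction, or diagnostic accuracy.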